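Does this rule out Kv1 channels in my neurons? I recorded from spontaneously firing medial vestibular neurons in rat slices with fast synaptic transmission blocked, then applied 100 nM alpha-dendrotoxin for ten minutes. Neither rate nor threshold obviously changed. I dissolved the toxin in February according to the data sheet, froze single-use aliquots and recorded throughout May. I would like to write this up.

**Best answer:** February to May makes your stock three months old. Even properly frozen dendrotoxin may weaken within weeks, and extra cells cannot correct that. The suggested four-week limit rests on one laboratory's experience, so test your batch: through your perfusion system, it should increase spontaneous inhibitory currents in Purkinje cells. Alternatively, repeat with fresh toxin. Before comparing spikes, inject current to restore the control interspike voltage, because depolarization can hide a threshold drop of just 1.5 to 4 mV. Until then, call your result inconclusive.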